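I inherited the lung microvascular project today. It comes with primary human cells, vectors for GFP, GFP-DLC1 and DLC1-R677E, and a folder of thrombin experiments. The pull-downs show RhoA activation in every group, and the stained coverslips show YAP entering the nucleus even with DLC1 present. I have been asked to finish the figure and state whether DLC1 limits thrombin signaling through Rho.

I am tempted to write "no effect," but would these assays have shown one? DLC1 can block Rho at the basal surface while the cellular total still rises, and YAP can enter the nucleus despite that block. I need to observe the surface itself.

I will add dT-2xrGBD, weakly expressed, to all three groups and match their density on fibronectin-coated glass. It binds native Rho-GTP and changes location rather than brightness, so I must book the total internal reflection fluorescence (TIRF) microscope. With angle and focus fixed, I will collect frames 10 seconds apart, covering 3 minutes before thrombin and 12 after.

My readout will be mean footprint intensity minus background, relative to each cell's own resting value, at 2 minutes. Could contraction fool me? Outlines, vehicle and an inert membrane label should tell me.

The precedent is slim, so I will run a pilot before sizing three or more independent repeats. If GFP and R677E respond and DLC1 does not, the inherited blots become evidence that the inhibition is local.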